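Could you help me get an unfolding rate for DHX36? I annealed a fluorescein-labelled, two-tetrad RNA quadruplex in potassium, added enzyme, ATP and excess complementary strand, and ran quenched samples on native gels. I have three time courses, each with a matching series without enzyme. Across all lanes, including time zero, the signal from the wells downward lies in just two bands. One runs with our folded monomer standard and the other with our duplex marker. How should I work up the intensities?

A trapped duplex looks the same whichever folded species supplied its RNA. That matters when annealing in potassium produces an intermolecular quadruplex, usually seen as a slow band above the duplex, alongside the intramolecular one. A helicase can then generate product from the intermolecular form while the monomer stays folded, and you would need to measure the loss of each species separately.

Your lanes contain only monomer and duplex, from time zero onward and all the way up to the wells. The monomer is therefore the source of your product, and the usual fraction-duplex analysis is right.

1. Measure the monomer intensity M and duplex intensity D in every lane, using unsaturated scans and subtracting local background.
2. Calculate d = D/(D + M). This denominator already covers all your labelled RNA and corrects for uneven loading.
3. Plot d against time for the reactions with and without DHX36. The complementary strand can capture some RNA unaided, especially from a two-tetrad fold, so show both curves.
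4. To express progress as a share of the starting monomer, use [d(t) − d(0)]/[1 − d(0)]. If there is no duplex at time zero, this is simply d(t).
5. Fit each rising curve to d(t) = P − A·exp(−kt), where P is the plateau and A is the amplitude. Check that the residuals show no systematic trend.
6. Across the three replicates, test whether duplex rises more with enzyme than without it. Report the mean and spread of k and P for each condition that changes enough to fit.

Call k an apparent unfolding rate, because RNA that opens and refolds before capture goes uncounted. If you move to another sequence, look over its lanes afresh, since the tendency to form intermolecular structures varies. For this RNA, go ahead with the two bands you have.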